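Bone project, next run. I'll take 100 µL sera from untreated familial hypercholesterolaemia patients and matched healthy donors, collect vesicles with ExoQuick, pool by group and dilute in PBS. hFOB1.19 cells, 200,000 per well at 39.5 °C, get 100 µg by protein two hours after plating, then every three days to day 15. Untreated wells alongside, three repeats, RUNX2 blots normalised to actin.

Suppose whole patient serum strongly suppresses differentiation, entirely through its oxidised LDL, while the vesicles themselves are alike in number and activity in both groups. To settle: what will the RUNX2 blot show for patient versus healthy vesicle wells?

If this run gave a wrong answer despite even actin, healthy untreated wells and three agreeing repeats, the place to look would be the isolation, because none of those checks tells you what is in the pellet. ExoQuick is a polymer precipitant, and it brings down lipoproteins, including LDL and its oxidised forms, along with vesicles. LDL particles outnumber vesicles in serum by orders of magnitude, and your untreated patients will have roughly two or more times the healthy LDL level. Diluting the pellet in PBS removes none of it.

Could too little carry over to matter? As a rough estimate, 100 µL of serum yields 0.5–2 mg of precipitated protein, so each 100 µg dose represents the precipitable material from 5–20 µL. In a 1–2 mL well, that is of the order of 1% patient serum, supplied afresh every three days. With incomplete LDL recovery, the effect may be weaker than that of whole serum, but a strong suppressor delivered for 15 days is unlikely to vanish. Matching by protein won't equalise it, since much of that protein is albumin and immunoglobulin, and the patient preparation will still carry more oxidised LDL per microgram.

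I would expect lower RUNX2 relative to actin in the patient wells than in the healthy wells. It will look like a vesicle effect, but under your assumptions it will come from co-precipitated oxidised LDL. Before the run, measure ApoB and oxidised LDL in both preparations. Then purify by density gradient plus size exclusion, or by ApoB immunodepletion, confirming that vesicle markers are retained, and dose by starting serum volume. Test the lipoprotein fraction alongside: the suppression should follow that fraction, while the cleaned patient and healthy vesicles should give similar RUNX2.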